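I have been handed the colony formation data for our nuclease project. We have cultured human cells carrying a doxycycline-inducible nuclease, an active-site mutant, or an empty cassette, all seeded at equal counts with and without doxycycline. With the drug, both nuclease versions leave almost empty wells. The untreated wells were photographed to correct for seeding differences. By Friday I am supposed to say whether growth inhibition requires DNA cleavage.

Before normalizing anything, I should compare wild type with mutant in the untreated wells. Inducible promoters leak, and a little nuclease can cut repeatedly, so those wells are my low-expression experiment. Full induction could make even a barely active mutant lethal, which means the empty wells cannot show that cleavage is irrelevant.

If only wild type falls below the empty cassette without doxycycline, that supports catalytic dependence, and a seeding correction would erase it. I am only inferring leak, so I will check independently derived lines and confirm that the mutant protein is made.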